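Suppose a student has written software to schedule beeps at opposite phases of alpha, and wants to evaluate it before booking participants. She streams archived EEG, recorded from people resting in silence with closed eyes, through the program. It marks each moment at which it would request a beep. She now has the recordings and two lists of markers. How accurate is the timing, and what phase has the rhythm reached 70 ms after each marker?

Before choosing a filter, ask what happened in the brain after the marker. In the alpha band, a zero-phase filter blends roughly 200 ms of past and future signal. If a strong evoked response follows, it can spread backward and pull both conditions toward one angle. Trials correctly placed half a cycle apart may then look nearly in phase a few tens of milliseconds later. That is when you need a causal estimate.

Now, where did her data come from? These people sat in silence, and the markers were added afterward. Nobody's brain responded to a marker. She can use ordinary zero-phase filtering, and the future samples actually help, because they give her a reference without filter lag.

First, she finds each person's alpha frequency, f, from the spectrum after removing its 1/f trend.

Second, she filters the continuous recording forward and backward from 0.75f to 1.25f, applies the Hilbert transform, and takes the angle, with peaks at zero. She drops markers near the ends of the file, where edge effects distort the estimate.

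Third, she reads the phase at every marker and averages exp(i × (measured − target)) within each condition, working in radians. The angle of that average is her bias, and its length is her consistency. A length near one means that the program hits almost the same phase every time.

Fourth, she reads the phases 70 ms later and takes their circular means. A steady rhythm advances by 360° × f × 0.070, which is 252° at 10 Hz. Both conditions should advance alike and remain roughly opposite, with some extra scatter because alpha wanders in frequency.

She can report those values as they stand. If they miss the targets, she should examine her program's predictions and the strength of the alpha it was tracking.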